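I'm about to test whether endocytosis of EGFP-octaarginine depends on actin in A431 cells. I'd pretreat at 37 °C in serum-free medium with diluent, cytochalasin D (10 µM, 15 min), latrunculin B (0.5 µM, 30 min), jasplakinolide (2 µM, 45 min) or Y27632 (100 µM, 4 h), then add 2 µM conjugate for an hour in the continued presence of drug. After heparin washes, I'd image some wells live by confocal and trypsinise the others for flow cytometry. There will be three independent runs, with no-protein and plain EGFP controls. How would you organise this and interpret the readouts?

Flow cytometry cannot distinguish endocytosed protein from protein that leaked in, so membrane damage deserves consideration. These drugs cause rounding and blebbing, but at such exposures they generally leave the membrane intact. Leakage would require lesions large enough to admit a roughly 30 kDa protein in many cells. That is unlikely, and it would show as diffuse cytosolic and nuclear fluorescence, as well as entry of plain EGFP in drug-treated wells. A viability dye will exclude the occasional damaged cell.

Surface binding is potentially larger, because octaarginine sticks to heparan sulfate and altered cell shape could change how much is retained. Heparin followed by trypsin should remove most of it, and confocal stacks will reveal any remaining rim.

The treatments also differ in what they can establish. Y27632 inhibits ROCK rather than actin directly, and at 100 µM it can affect other kinases. Its four-hour pretreatment also means longer serum deprivation, so it needs a time-matched control and should count as supporting evidence.

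The plan is sound. Stagger the pretreatments so that conjugate is added together, keeping total serum-free time, solvent concentration and confluence equal. Confirm drug action with phalloidin in parallel wells, remembering that jasplakinolide competes with phalloidin binding. After the hour, wash with heparin, image promptly at fixed settings, and keep trypsinised cells cold. Subtract no-protein background from the median fluorescence of live single cells, then normalise to diluent within each run.

Lower fluorescence with fewer internal puncta, particularly with both cytochalasin D and latrunculin B, supports actin-dependent uptake. Unchanged fluorescence despite disrupted actin suggests little net requirement. Higher fluorescence in internal vesicles is also credible, since cortical actin can restrain uptake, and should not be dismissed as leakage. Because EGFP dims in acidic compartments, describe these changes as intracellular accumulation over one hour rather than as pure entry rates.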